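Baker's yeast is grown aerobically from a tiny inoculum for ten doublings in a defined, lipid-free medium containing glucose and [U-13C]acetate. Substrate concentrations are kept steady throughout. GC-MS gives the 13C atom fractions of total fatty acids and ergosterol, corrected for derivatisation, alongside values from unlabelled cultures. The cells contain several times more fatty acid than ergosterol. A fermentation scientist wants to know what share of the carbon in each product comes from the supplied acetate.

A hasty analysis might scale up the fatty acid enrichment to allow for its larger pool, and would then overstate acetate's share. Pool size hides synthesis when old or scavenged lipid dilutes the new material until its excess is lost in natural 13C scatter. That situation can call for 14C.

To see whether it applies, divide a pool's carbon into newly made carbon N, inherited carbon O and imported carbon S. Let f be acetate's share of new carbon, p the tracer's 13C fraction and b the background. Only N carries label, so the measured fraction A obeys A − b = f(p − b)N/(N + O + S).

This medium contains no lipid, so S is zero. After ten doublings, O is about a thousandth of the total. The ratio N/(N + O + S) is therefore effectively one for both products, and pool size cancels.

The ordinary calculation, f = (A − b)/(p − b), is correct. Apply it to each product and compare the shares directly, using replicate scatter for the uncertainty.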